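Dear student,

A microscopist watching dye-labelled protein in a tiny metal well naturally assumes that a rise in its glow means it has found its anchored partner. But protein stuck to the well raises that signal too. Only true binding also dims a dye on the partner, so a second reading separates the two.

An analyst capturing lead on DNA-coated beads may likewise credit the designed sequence. In dilute buffer, though, the backbone and support hold several metals indiscriminately. Good recovery proves little until control DNA and competing metals have been tried. Both workers need extra evidence because their equipment has a chemistry of its own.

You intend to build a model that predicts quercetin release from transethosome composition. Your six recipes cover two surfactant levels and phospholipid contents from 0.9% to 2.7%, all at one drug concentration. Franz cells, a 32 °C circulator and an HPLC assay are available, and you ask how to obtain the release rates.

You will have to put some finely porous barrier under those samples, and so much surface can bind what is meant to pass. That barrier is your well wall or bead. Drug delayed there will be scored as drug held within vesicles. With nylon, the error is known to depend on the recipe: rich formulations slow markedly, probably because vesicles associate with it, while lean ones need not. Your model's lipid coefficient could even take the wrong sign.

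Borrow the analyst's comparison and the microscopist's extra reading, though yours will serve to select a membrane rather than repair the data. Test all six recipes, above all the richest, on presoaked 0.2 µm nylon and PTFE, with about six replicates over eight hours. Include drug solution, but accept neither matching solution rates nor a large lead over the vesicles as qualification. Fit rate and lag against root time, and measure retained drug after sonicating each membrane in ethanol for 15 minutes. Build the model on the membrane that keeps lag and retention low for every recipe, which I expect will be PTFE.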